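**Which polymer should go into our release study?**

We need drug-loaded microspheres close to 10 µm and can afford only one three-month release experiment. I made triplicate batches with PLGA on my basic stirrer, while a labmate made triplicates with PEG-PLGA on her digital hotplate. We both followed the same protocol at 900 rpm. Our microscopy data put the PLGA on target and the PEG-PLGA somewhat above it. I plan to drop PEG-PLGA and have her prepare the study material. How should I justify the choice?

**Best answer:** Hold off on choosing, because your size ranking may belong to the equipment. Switching stirrer models at an unchanged rpm can shift mean diameter by roughly a third. You could discard a suitable polymer, then find that PLGA misses the target on her bench. Since size affects release, that error would carry through all three months.

Triplicates cannot reveal a bias they all share. A 1/rpm calculation showing that the dials could hardly be so far off does not settle it either, because the setting does not measure delivered agitation.

First complete three independent batches of each polymer on each stirrer, with one operator and matching vessels, bars and needles. Using batches as replicates, fit log(mean diameter) = polymer + stirrer + interaction. Compare polymers within each instrument, and base your choice on the one that will make the study material. If time is short, just make PLGA on her hotplate and compare there.

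Do not adjust the existing numbers by a third. The evidence is too limited to predict the size or direction of the shift for your pair.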